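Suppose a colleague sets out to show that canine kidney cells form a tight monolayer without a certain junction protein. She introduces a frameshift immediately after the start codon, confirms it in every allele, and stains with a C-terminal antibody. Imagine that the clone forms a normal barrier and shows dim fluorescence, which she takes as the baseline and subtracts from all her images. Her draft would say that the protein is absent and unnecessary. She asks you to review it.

The subtraction is the main weakness, because it makes the clone read zero whatever it contains. Her edit leaves the downstream coding sequence in place. In mouse cells, similar mutants can make a little protein when their mRNA escapes decay, as with Ki-67. Whether this dog gene does so is unknown, and she needs to check.

She should first restore the unsubtracted images and label the dim signal unresolved. Only independently measured background may be removed, and a sample without primary antibody will not account for that antibody's cross-reactions. Her downstream epitope is suitable, but she also needs qRT-PCR. Persistent mRNA would make residual protein plausible, even if discovery mass spectrometry found no peptides.

She should then expose the clone and its parent to two independent siRNAs and a control siRNA, confirming knockdown, leaving time for protein turnover and imaging identically. Fading with both siRNAs indicates real protein. An unchanged signal, when the parent's staining clears, is probably background. Inefficient knockdown supports neither reading.

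Fading or continued doubt calls for an independent null. One recipe she could adapt pairs a TALEN cut at the start codon with a second just past the stop codon, each made by its own TALEN pair, and adds a GFP knock-in construct with homology arms. She would enrich using a co-transfected hygromycin-resistance reporter of nuclease activity and screen about a hundred clones. She must verify transcript, protein and locus, since rearrangements can pass for deletions, and examine overexposed images of the normally brightest cells.

Staining parent (W), frameshift clone (M) and null (N) together in the linear range allows a first estimate of the fraction left, (M − N)/(W − N).

I would approve a draft saying that the barrier withstands strong depletion. The word "unnecessary" should wait until a verified null forms a barrier.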